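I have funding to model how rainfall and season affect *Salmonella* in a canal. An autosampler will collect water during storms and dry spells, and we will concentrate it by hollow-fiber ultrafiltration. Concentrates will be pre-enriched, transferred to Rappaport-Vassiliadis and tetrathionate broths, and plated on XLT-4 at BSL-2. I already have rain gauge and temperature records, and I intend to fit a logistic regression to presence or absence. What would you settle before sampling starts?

Settle what counts as a zero. The two broths can both yield nothing from a pre-enrichment that contains culturable *Salmonella*, and such failures can cluster in certain months. Your regression would attribute that loss of recovery to the weather.

Give every concentrate a third route from the outset. On the day of the broth transfers, streak its pre-enrichment onto XLT-4 as well. Incubate all plates at 37°C with readings at 24 and 48 hours, and confirm up to three purified suspects by agglutination or PCR. Enter a one for a confirmed isolate from any source. Enter a zero, meaning not detected, only when all three routes fail. Keep direct-only positives even if amplicon-based serotyping fails on them, as it often does.

Store each route's result, then fit the model twice, using broth results first and combined results second. A seasonal effect that shrinks in the second fit may partly reflect culture failure.

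This advice rests on sparse evidence from swabs, and concentrates may bring more competitors onto the plate. Note any overgrowth, and track the monthly proportion of positives that escaped both broths.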